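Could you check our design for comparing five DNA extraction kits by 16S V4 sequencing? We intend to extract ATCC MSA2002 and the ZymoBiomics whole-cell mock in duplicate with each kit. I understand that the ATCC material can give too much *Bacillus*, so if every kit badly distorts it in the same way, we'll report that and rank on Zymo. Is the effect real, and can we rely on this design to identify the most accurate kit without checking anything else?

Yes, the effect is real. It affects a minimum of one lot, across extraction methods and pipelines, and some kits push *Bacillus* past 30% against a calculated share of roughly 6%. And yes, your design is workable. Those same methods recover each Zymo genus within threefold, so judging on ATCC alone could make you discard useful kits.

It hasn't been shown that the design produces a truer ranking, or which mock better predicts performance on specimens. It also needs a few checks before you drop a mock. I would proceed as follows.

1. Run your twenty extractions, keeping library preparation and analysis identical, and record the lot numbers.

2. Work out each strain's expected share as its certified cell count times its 16S copy number, divided by the sum of those products. Combine strains by genus.

3. Compare observed and expected shares kit by kit. Keep both mocks unless all five kits severely distort one in the same way. A problem peculiar to one or two kits belongs in their scores.

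4. If a shared *Bacillus* excess survives a recheck of the expectation, run calibrated qPCR for *Bacillus* and total 16S on those extracts. Use primers outside V4, and divide the first quantity by the second.

5. If that fraction is close to expectation, look to library PCR or analysis and repair the problem before ranking. If it remains high for all kits, the excess is already in the DNA, whether it came from the vial or from a bias common to the extractions. Report it and score on Zymo.

6. Follow up undetected genera in either mock. Pay attention to ATCC's *Cutibacterium acnes*, which amplifies weakly with standard V4 primers.

Go ahead with the design, save some of each extract for qPCR, and adopt the top kit as your provisional choice.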